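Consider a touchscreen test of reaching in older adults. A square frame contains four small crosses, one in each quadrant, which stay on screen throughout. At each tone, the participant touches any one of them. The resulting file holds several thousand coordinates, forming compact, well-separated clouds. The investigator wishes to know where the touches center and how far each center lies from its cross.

Fit four centers in the ordinary way. Assign each touch to its nearest cross, average each group, and subtract the cross's coordinates, estimating uncertainty across participants.

A preset count causes trouble when people recall vanished dots and the regions attracting their memories are unknown. A fit can then merge or misplace regions, and one should map the full density by relaying responses through successive observers. Here, however, people aim at four visible targets. No location is held in memory and the display establishes the number, so such relays are unnecessary.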